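A geneticist naturally assumes that DNA sites whose mutation silences a gene must be activating it. Sometimes they only keep a repressor at bay, and mutating the repressor's sites as well revives expression. Two injuries then look milder than one.

A biochemist likewise expects less binding after deleting a binding domain. With the self-folding protein talin, binding can rise, possibly because other sites are freed. Both are caught out by what the surviving parts do, which brings me to your plan.

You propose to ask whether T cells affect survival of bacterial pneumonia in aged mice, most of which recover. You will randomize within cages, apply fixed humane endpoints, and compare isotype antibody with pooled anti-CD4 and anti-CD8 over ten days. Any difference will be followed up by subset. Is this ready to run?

Your pooled treatment is the geneticist's double mutant: it removes both a possible restraint and the thing restrained. You could see nothing, and never learn that losing one subset is dangerous. In one immunodeficient mouse model of viral infection, double depletion can leave more survivors than either single depletion. The reason is unsettled and other models disagree, so treat this as something to check in your pneumonia.

Please add separate anti-CD4 and anti-CD8 arms now, and base your group sizes on them. Confirm depletion in the lung, and maintain it through recovery, extending follow-up to about three weeks. Compare survival, daily weights and late bacterial counts across all four arms before deciding that T cells are dispensable.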